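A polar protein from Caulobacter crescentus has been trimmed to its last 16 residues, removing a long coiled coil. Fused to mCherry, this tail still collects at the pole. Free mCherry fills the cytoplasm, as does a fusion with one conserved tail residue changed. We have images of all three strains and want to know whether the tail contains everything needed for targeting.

The usual reading equates foci with sufficiency, but it assumes that the tag contributes only light. Consider how a focus forms.

A weakly binding tail soon leaves its polar site. Two linked tails can stay much longer, because one holds while the other rebinds. Foci can therefore arise from tight binding alone, or from weak binding plus pairing. Deleting the coiled coil should distinguish these routes, except that mCherry apparently self-associates enough to supply pairing itself. Both controls remove binding, so both routes predict that they will be diffuse.

It follows that we must vary pairing while holding the tail constant. Fuse it identically to three superfolder GFPs: a monomer with lysine at 206, and two dimerizing versions, one with alanine at 206 and one with N149Y. Compare intact fusions at similar concentrations, since association rises with concentration, and divide cells with foci by all fluorescent cells.

Foci with the monomer mean no added dimerizer is needed. Foci with only the two dimerizing versions, given diffuse free tags, mean the tail is sufficient when dimerized. This explanation has little direct evidence behind it, so check whether a leucine zipper rescues the monomeric fusion.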